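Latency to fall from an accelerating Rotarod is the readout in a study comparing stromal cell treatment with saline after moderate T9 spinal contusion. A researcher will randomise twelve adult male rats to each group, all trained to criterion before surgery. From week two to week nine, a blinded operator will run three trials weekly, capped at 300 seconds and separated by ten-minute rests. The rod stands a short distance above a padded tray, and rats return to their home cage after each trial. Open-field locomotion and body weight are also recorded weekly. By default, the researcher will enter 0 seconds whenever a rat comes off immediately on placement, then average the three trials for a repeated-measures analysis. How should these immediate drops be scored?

Entering 0 seconds assumes that the rat tried to stay on the rod and could not. After a moderate T9 contusion this will sometimes be true, particularly in the early weeks, when some animals may lack weight-supported stepping. Discarding all immediate drops would therefore remove the worst performances and flatter the more impaired group.

Several other explanations are reasonably covered. Training to criterion deals with unfamiliarity, ten-minute rests limit fatigue, and recorded weights allow a size effect to be examined. Poor placement could cause occasional drops, but a blinded operator should not introduce them preferentially into one group.

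What remains unestablished is that the rats still want to stay on. The drop is short, the landing is padded, and coming off is followed by a return to the home cage. Over 24 trials, a rat has ample opportunity to learn that stepping off ends the task at little cost. Meeting criterion before surgery does not exclude this, because injury makes the task more effortful and escape more attractive.

Such exits would matter considerably. A rat scoring 120, 120 and 0 seconds averages 80, losing a third of its apparent performance. Randomisation and blinding would not correct this, since treatment could itself alter the ability or inclination to jump. Good open-field locomotion alongside repeated zeros would raise suspicion, but could not classify an individual trial, because a rat can walk on a floor and still fail to balance on a rod.

The score should therefore depend on how the rat comes off, under a rule fixed before testing and applied by the blinded operator. A properly placed rat that slips or cannot support itself scores 0. A deliberate dismount or faulty placement is logged as invalid and repeated once, with prompt replacement on the rod so that leaving does not earn a return home. If the repeat is also invalid, that trial is missing, and the valid trials are averaged in a mixed model. Invalid trials should be reported by group, with a sensitivity analysis scoring them as zero.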